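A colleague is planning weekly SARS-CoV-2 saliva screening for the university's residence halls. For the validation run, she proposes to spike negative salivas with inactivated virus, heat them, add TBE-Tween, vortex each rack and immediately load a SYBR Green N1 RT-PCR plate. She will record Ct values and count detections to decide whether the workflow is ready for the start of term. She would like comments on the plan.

One step needs changing. Loading straight after vortexing carries sediment along, which in this system increases Ct and makes some virus-containing samples read negative. She should finish mixing at buffer addition, rest the racks for five minutes or longer, and sample only the supernatant. The effect is not uniform across labs, so her validation should include both mixed and settled portions of each spiked saliva, looking for repeatable delays or dropouts. Some misses will survive the change. I recommend proceeding with settled racks and telling students that a negative does not exclude infection.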